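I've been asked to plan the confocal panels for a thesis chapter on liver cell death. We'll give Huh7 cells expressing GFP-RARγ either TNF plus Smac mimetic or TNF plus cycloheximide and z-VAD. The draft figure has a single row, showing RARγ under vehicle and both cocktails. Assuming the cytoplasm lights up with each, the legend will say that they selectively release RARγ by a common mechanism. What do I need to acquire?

This figure needs a second row. RARγ can reach the cytoplasm with RARα left behind in one death setting and with RARα following in another. My single row would look the same either way.

I'll put GFP-RARα into the same batch of Huh7 cells and fill every column, including vehicle to see where both receptors start. Borrowing a panel from another line, label or time point would spoil the comparison.

For doses, I'll use TNF at 30 ng/ml, Smac mimetic at 10 nM, cycloheximide at 10 µg/ml and z-VAD at 20 µM. I'll image everything at two hours and add matched times on either side to catch the cycloheximide wells before rupture.

A column where both receptors move gets a follow-up with an inert nuclear reporter. If that escapes too, I'll suspect leakage or transport failure, and if it stays, shared regulation.

The words "common mechanism" come out of the legend, since they need pathway experiments. I'll write "selective relative to RARα" only for columns where RARγ moves and the second row stays nuclear.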